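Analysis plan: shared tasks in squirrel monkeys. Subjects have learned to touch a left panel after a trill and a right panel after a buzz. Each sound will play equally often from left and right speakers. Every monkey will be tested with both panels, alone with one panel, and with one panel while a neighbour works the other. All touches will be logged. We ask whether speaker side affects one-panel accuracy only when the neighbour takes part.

Before computing compatibility effects, we will report each animal's response rates to its own sound (H) and the other sound (F) in both one-panel conditions. Accuracy equals (H + 1 − F)/2, so constant touching gives 50% on compatible and incompatible trials alike, mimicking a clean control. Unless H clearly exceeds F, we will train go/no-go with a central speaker, rewarding correct touches and correct withholding, and then repeat all conditions. A solo effect after training would show that no neighbour is needed. Because published outcomes are mixed, we will test this directly.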